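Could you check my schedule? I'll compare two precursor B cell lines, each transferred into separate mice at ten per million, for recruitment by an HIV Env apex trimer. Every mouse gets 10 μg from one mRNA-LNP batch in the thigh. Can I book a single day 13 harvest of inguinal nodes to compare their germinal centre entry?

A uniform protocol can penalise a candidate with different needs, much as a DMSO-rich solvent suits iridium photocatalysts but speeds deazaflavin's decay. With Env, this arises when formats share a route: soluble trimer in Sigma adjuvant looks inactive beside mRNA in muscle, despite priming intraperitoneally.

That bias requires formulations with different delivery needs. Your groups receive the very same preparation, and it works intramuscularly.

Book the harvest. Immunise 24 hours after transfer, take the inguinal nodes on day 13, and compare antigen-specific donor cells as a share of germinal centre B cells.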